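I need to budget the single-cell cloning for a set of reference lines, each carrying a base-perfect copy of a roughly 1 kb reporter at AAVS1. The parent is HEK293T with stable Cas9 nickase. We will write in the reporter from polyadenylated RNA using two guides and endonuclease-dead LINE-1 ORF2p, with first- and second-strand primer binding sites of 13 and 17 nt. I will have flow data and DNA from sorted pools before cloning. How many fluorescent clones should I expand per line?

That number depends on how many insertions are exact, which flow data cannot tell you. With those primer binding sites, about half of first-strand (PBS1) junction reads carry indels even in sorted cells. The second-strand (PBS2) junction is nearly clean, so budgeting from fluorescence or from that end would leave you short of usable clones.

First, rebuild the template with both sites at 30 nt. At this locus, that brings the clean PBS1 fraction to about four in five, while insertion stays of the order of 1% of cells. Extending to 50 nt lowers the insertion rate.

Second, make independently edited pools, sort them and sequence each junction separately. Keep gel cuts and analysis windows broad, since losing indel-bearing products would inflate your estimate. Calculate f1 and f2, the indel-free fractions at PBS1 and PBS2. Compare common faulty alleles with the entire RNA template, tallying insertions and deletions separately. Look for payload deletions beside PBS2 too, although the evidence that these accompany 30 nt sites is slight.

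Third, run long reads across the insertion, because clean junctions do not guarantee a correct payload. Among insertions with two clean junctions, find the fraction q with a correct interior.

Fourth, calculate the budget. The fraction with both ends clean is at least f1 + f2 − 1, so use p = (f1 + f2 − 1) × q for planning. To obtain k good clones on average, expand k/p. This is approximate, because reads count alleles and a cell may carry more than one insertion. Allow for chance and your usual cloning losses, and verify each clone you keep.

If p is too low, different guides are the first thing to try, without any assurance that they will help. Measure both junctions again after a redesign or a move to another locus, since accuracy varies. Commit to cloning once the 30 nt design gives a number of clones you can afford to screen.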